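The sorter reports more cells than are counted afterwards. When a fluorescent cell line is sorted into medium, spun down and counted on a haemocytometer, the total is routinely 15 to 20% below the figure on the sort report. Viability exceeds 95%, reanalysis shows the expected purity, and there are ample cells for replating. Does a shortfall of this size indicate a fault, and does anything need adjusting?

No, recovering 80 to 85% after a spin is normal, and with good viability, the expected purity and enough cells, nothing needs adjusting.

The gap comes from several small effects:

- Centrifugation and aspiration commonly lose 10% or more of the cells.
- The report counts sort decisions, and a few of those droplets lack the intended cell or land on the tube wall.
- A haemocytometer count of 100 cells has about 10% sampling error, so the apparent shortfall will vary.

When you need a particular number, sort about 25 to 30% extra and plate according to your own count. If cells are ever scarce, collect into serum-coated polypropylene tubes or directly into the culture well.

It would be worth investigating if recovery dropped suddenly or stayed below about 70%. In that case, count before spinning, and ask the operator to check the drop delay and side stream aim if the cells are already missing.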